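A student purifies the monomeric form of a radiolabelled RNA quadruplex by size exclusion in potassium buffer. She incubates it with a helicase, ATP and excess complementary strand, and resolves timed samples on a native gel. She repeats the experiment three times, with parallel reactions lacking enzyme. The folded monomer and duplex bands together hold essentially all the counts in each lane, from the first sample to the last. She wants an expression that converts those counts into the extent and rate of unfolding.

The derivation starts from conservation of labelled RNA. In general, a strand can sit in an intramolecular quadruplex, a duplex or an intermolecular quadruplex. Call their background-corrected counts M, D and H, and their fractions of the lane total m, d and h. Then m + d + h = 1, so

d(t) − d(0) = [m(0) − m(t)] + [h(0) − h(t)].

Product thus has two possible sources. When an intermolecular population is present, the second bracket can account for the whole gain, and duplex can accumulate without any loss of monomer.

Here, monomer and duplex hold essentially all the counts throughout. The second bracket vanishes, leaving m = 1 − d and the familiar expression

d = D/(D + M).

The share of starting monomer that has unfolded and been captured is U(t) = 1 − m(t)/m(0). Substitution gives

U(t) = [d(t) − d(0)]/[1 − d(0)].

With no duplex at the start, U equals d. The ordinary product measurement is exactly what she needs.

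To obtain a rate, suppose that the reactive monomer is converted in a first-order process. Then m(t) = c + A·exp(−kt), where A is the reactive fraction and c is the fraction left at the plateau. It follows that

d(t) = (1 − c) − A·exp(−kt).

Duplex growth and monomer loss therefore share one rate constant.

She should measure both bands in each lane, calculate D/(D + M), and plot it against time with and without helicase. She should then fit each replicate, inspect the residuals, and test whether conversion with enzyme exceeds conversion by the complementary strand alone. Finally, she should report U and k with their spread across replicates. The rate is an apparent one, since molecules that refold before capture never reach the duplex band.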